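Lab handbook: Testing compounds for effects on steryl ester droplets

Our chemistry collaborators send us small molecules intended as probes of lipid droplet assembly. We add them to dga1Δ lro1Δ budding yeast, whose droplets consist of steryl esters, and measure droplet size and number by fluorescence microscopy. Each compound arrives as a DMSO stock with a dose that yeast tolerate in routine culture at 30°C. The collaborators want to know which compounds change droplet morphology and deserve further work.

1. Prepare compound-treated cells, solvent-treated cells and a solvent-treated sei1Δ control in the same background, with at least three biological replicates. The seipin deletion shows whether the run can reveal an assembly defect.

2. Dilute overnight precultures to OD600 0.1 in inositol-free synthetic medium with 2% glucose, then dose them. Match DMSO throughout so that solvent effects are shared.

3. **Incubate at 37°C and 200 rpm for 24 hours.** This step matters most. At 30°C, droplets are so scarce and small that even a compound that abolished seipin function could look inactive. Warmer cells hold more steryl ester and more droplets, and one day suffices. Keep a 30°C set for comparison.

4. Confirm stationary phase and viability. A dose tolerated at 30°C may harm warm cells and confound the result.

5. Stain with 1 µg/mL BODIPY 493/503 and take confocal stacks through entire cells. Use super-resolution if available, because typical droplets are only about half a micrometer across.

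6. Make maximum projections, threshold and apply watershed to separate neighbors. Keep objects of circularity 0.8–1.0 and record the fitted ellipse's major axis. Examine excluded objects, which may be clusters.

7. Size about 1,500 droplets per condition and count droplets in at least 100 cells. Include empty cells, since omitting them inflates the count.

8. Bin diameters at 0.05 µm and compare Gaussian and log-normal fits by Akaike's information criterion, where lower is better. Normal sizes are roughly Gaussian. Seipin loss distorts that shape with tiny and supersized droplets that can leave the mean unchanged.

9. Report no detectable effect only if solvent-treated cells gained droplets at 37°C and sei1Δ was clearly abnormal. Otherwise, the run is uninformative.

10. State the limits. The benefit of warming is known for seipin complex mutants, so check it for each compound by comparing temperatures. Heat also changes phospholipids, acyl chain saturation and diacylglycerol, which could contribute to a hit.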